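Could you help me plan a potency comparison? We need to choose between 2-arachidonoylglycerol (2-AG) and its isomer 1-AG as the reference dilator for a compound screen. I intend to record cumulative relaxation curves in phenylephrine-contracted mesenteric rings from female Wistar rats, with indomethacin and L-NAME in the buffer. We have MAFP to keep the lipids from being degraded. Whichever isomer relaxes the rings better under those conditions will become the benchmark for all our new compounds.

A myograph records every loss of tension as relaxation, whichever substance in the bath caused it. Above 30 nM, MAFP may relax these arteries unaided. At the 1–10 µM customary for cells, it could therefore flatter both isomers or leave too little contraction to separate them, and your whole screen would inherit a faulty benchmark.

Work at 30 nM, which enhances relaxation to both 2-AG and 1-AG under your conditions.

Begin with a few pairs of contracted rings that receive no lipid. Add MAFP to one and the same amount of solvent to its partner, and record for the incubation plus the length of a curve. This matters because the threshold for direct relaxation is not well defined. Should the MAFP rings fade more, reduce the concentration and repeat until they match their partners.

Then give fresh rings 40 minutes with MAFP or vehicle, and apply one isomer per ring, cumulatively from 1 nM to 10 µM. Compare areas under the relaxation curves within each rat, and adopt the isomer with the consistently larger area in MAFP.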